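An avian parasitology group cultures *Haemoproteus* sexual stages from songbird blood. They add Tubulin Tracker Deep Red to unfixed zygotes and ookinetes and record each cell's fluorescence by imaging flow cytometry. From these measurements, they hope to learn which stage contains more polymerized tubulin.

Fluorescence requires entry followed by binding, so signal is roughly polymer multiplied by access. Brightness therefore tracks polymer only when access is equal. In *Plasmodium berghei*, early zygotes admit the dye while microtubule-rich ookinetes largely exclude it, reversing the expected order.

It follows that access must be tested separately. Expose ookinetes to 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and stain beside untreated cells. New peripheral signal, even in only some cells, indicates a barrier. Compare stages by pattern. Findings conflict among laboratories, so run this check before assuming *Haemoproteus* behaves likewise.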